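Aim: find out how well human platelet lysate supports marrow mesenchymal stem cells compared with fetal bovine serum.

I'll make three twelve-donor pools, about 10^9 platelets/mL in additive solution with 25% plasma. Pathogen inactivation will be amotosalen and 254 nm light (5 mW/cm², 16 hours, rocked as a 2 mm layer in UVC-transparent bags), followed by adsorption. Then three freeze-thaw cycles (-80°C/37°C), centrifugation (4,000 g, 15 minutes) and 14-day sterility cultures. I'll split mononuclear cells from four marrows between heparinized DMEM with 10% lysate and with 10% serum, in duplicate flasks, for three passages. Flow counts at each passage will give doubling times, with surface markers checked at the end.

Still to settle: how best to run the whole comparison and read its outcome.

Change the illumination before making any pools. As written, the lysate will probably support growth poorly, and the comparison would measure light damage.

Amotosalen is activated by UVA (320–400 nm), at roughly 3 J/cm² over a few minutes. The planned exposure is UVC, and 5 mW/cm² for 57,600 seconds gives 288 J/cm². That is over a thousand times the roughly 0.2 J/cm² used in UVC-only platelet treatment. Proteins absorb at 254 nm, so this dose will oxidize aromatic residues, break disulfides and aggregate proteins, including PDGF, TGF-β and FGF. Plasma gives some shielding, but rocking a 2 mm layer for 16 hours keeps bringing fresh material to the surface. The serum gets none of this damage, and sterility cultures won't reveal it.

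Use the validated amotosalen/UVA process with its specified bags and plasma content, then continue with adsorption, freeze-thawing and centrifugation. Keep an untreated portion of each pool to measure any loss from inactivation.

Test each marrow against all three pools and the serum, using the same seeding density and feeding schedule, and harvest before confluence. Calculate doubling time as culture time divided by log₂(harvested/seeded), starting at the first replating, since most of the initial mononuclear cells aren't stem cells. Average duplicate flasks and compare within each marrow. Confirm CD73, CD90 and CD105 expression, with CD45, CD34 and CD14 absent. Properly treated lysate should match serum or, more likely, give shorter doubling times.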